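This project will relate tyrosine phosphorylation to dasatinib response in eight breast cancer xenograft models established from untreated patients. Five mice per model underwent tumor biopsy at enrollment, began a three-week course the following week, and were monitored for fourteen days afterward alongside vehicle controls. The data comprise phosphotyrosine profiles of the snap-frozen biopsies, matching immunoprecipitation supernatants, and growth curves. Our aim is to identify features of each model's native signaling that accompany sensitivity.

We first considered whether the profiles can serve as baselines. Tissue taken one to three weeks after a long dasatinib course can still carry reduced phosphorylation of Src family kinases and other targets, despite drug clearance. Such tissue would misrepresent native signaling. Our biopsies were frozen before any drug was given, so subsequent treatment cannot have affected them. All will be analyzed as ordinary untreated samples, with no exclusion or adjustment for time since dosing.

1. We will correct channel loading with the supernatant medians.
2. We will average each site within a model and divide by the mean across models.
3. Sites elevated more than 1.5-fold will enter kinase enrichment, since Src family phosphorylation alone may be a weak guide to dependence.
4. We will compare enrichment with each model's growth inhibition relative to vehicle, using rank correlation.
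5. We will examine tumor size at biopsy, protein abundance and immune content as alternative explanations.

With so few models, associations will be reported as exploratory. Any candidate predictor will need testing in independent models.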